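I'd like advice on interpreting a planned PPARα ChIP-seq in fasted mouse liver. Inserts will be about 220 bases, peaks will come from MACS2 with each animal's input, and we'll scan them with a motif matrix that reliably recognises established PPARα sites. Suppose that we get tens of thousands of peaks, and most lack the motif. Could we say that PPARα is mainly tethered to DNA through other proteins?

A poor matrix is the first thing a referee would suggest, but yours finds the known sites. The weaker link is that you'd be interpreting what your hits lack, when a separate reference decides what counts as a hit. Any reference that understates background lets noise into the list, and noise lacks the hallmarks of real signal, so it can resemble a new class of event.

Here the input supplies MACS2's local background. There is limited evidence that this can yield several times more liver peaks than using no control, probably because patchy input coverage lowers the bar. Such peaks would dilute your motif fraction, and you would read the dilution as tethering.

Even a properly matched input can add weak calls, so establish where the motif-free peaks come from. Call each sample with and without `-c`, fixing `--nomodel --extsize 220 -q 0.05`, and filter both lists against the blacklist. For shared and input-only peaks separately, plot ChIP coverage across summits and flanks, and compare motif frequency with matched random regions. Give shape particular weight, since a tethered site should still form a summit. Retain the input if the extras stand clear of their surroundings. If they are flat as well as motif-poor, switch to the no-control list, remove sites with obvious input pileups, and recalculate the fraction.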